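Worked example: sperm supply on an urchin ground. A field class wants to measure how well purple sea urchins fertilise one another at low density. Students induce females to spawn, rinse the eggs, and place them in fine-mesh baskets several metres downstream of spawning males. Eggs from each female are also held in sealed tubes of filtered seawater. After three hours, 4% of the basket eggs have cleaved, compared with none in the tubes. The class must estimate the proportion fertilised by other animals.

Such counts arise when dilute sperm drifts through the mesh and reaches a few eggs. In self-fertile hermaphrodites, the donor's own sperm could produce the same result despite blank controls, and offspring genotypes would be needed. These urchins have separate sexes, so that source is absent and ordinary subtraction is correct. For each female, calculate cleaved eggs divided by eggs scored, then subtract the tube value, which checks for stray sperm introduced during handling. Average across females and report 4%, with a confidence interval, as fertilisation by other animals.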